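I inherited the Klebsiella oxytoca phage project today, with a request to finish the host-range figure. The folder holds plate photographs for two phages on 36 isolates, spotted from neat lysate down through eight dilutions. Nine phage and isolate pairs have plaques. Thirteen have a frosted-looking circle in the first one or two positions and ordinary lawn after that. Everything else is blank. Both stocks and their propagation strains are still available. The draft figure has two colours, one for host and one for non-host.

I can colour the nine as hosts straight away, but what do the thirteen tell me? That much lysate could frost a lawn through a depolymerase, a bacteriocin, abortive infection or lysis from without. It could also be real replication that is too slow in agar to make a plaque before the lawn matures. Either colour would be a guess, and repeating the plates would only repeat the ambiguity. I need to know whether more phage comes out than goes in.

First I'll relabel the sheet as plaques, zone only and no effect, with plating efficiencies only where I can count plaques.

Then I'll take the thirteen pairs individually, since an isolate might amplify one phage and not the other. Each exponential-phase culture gets about 0.1 phage per cell, low enough to limit lysis from without and let progeny show. I'll measure the starting titre immediately and shake for 24 hours at 37 °C.

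I want three controls alongside. Phage in medium alone gives my baseline, phage with its propagation strain shows that the assay works, and each isolate alone tells me whether it sheds resident phages.

Afterwards I'll spin, filter and titrate on the propagation strain, where I know plaques can form. My number is log10(final titre / starting titre), from duplicates in at least two independent experiments. I'll believe a rise that repeats and exceeds both my titration error and any cell-free drift. Anything close gets another run.

Positives become hosts, marked "amplified in broth without forming plaques". The others become "no amplification detected under these conditions". I suspect most will land there, though there is too little evidence to predict a rate for these phages. I won't claim growth suppression without killing curves.

If the figure is due first, it gets a third colour for "undetermined", and the legend will explain that spots cannot separate non-productive effects from replication without plaques.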